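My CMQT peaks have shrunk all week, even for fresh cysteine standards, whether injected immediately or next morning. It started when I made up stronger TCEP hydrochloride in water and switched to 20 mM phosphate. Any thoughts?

Your labelling mixture is most likely too acidic. TCEP hydrochloride in water is around pH 2 and takes roughly three to four equivalents of base to neutralize, so even a few millimolar can overwhelm 20 mM phosphate. CMQT reacts with the thiolate, and labelling slows sharply as the pH falls. Getting small peaks both immediately and next morning also points to poor formation of the derivative rather than its decay.

Make a scaled-up mock reaction and measure its pH after adding TCEP, before the final acid. You want about 7.5. If it's low, return to your old buffer or use 0.2 M phosphate at pH 7.5 to 7.8, and bring the TCEP stock to about pH 7 with NaOH. Make that stock fresh or freeze single-use portions, and avoid storing it in phosphate, where it oxidizes faster.

The next possibility is that the extra TCEP is consuming CMQT, since phosphines can react with the label too. Go back to your previous TCEP concentration, or keep CMQT in severalfold excess over TCEP and thiols combined. If the peaks have kept sliding day by day with an unchanged recipe, the CMQT stock may also be deteriorating, so replace it.

You can separate these in one short run with four tubes of the same fresh cysteine. Prepare one as you do now, one with strong buffer, one with strong buffer and no TCEP, and one like the third but with fresh CMQT. Recovery in the second means pH, recovery only from the third onward means excess TCEP, and recovery only in the fourth means bad label. If all four stay small, inject a stable UV standard with a known response to check the injector and detector.

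Once the response is back, recalibrate and prepare this week's samples again from the originals. Their own buffering may have given them a different yield from the standards, so a correction factor won't rescue the numbers.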